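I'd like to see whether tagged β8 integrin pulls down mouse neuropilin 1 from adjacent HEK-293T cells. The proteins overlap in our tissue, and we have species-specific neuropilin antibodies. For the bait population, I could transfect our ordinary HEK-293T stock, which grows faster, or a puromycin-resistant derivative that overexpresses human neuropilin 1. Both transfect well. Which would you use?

Your choice is between a leaner system and one that keeps more of the natural surroundings. Lean systems can underreport binding, because components outside the obvious contact often help to hold it together. T cell researchers see this when cutting residues beside a peptide's core weakens the response, possibly by loosening its hold on the molecule that displays it.

Neuropilin alongside your integrin is the equivalent of those flanking residues. With the ordinary stock, expect to miss the association and be led to think it cannot cross between cells.

Use the derivative. The evidence is limited to overexpression, but β8 detectably captures neuropilin from neighbours only when the bait cell is supplied with it as well. Mix a day after transfection, culture for 48 hours, precipitate the integrin, and probe with the mouse-specific antibody. Empty-vector neighbours will test cross-reaction with human protein. Your signal must exceed that lane and lysates combined after separate growth, and a mix lacking bait must be clean.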